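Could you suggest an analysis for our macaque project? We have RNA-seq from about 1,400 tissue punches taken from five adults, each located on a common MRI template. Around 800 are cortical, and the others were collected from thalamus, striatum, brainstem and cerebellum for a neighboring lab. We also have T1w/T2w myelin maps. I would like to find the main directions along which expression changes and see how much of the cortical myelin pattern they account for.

A quick analysis of the 800 cortical punches could understate how well expression gradients explain myelin. Cortex is comparatively uniform, and its gradients may be stretches of axes running through the entire brain. Partial least squares (PLS) maximizes covariance with position, so large differences between structures can help locate those axes. Fit on all 1,400 punches, and narrow to cortex only when mapping scores.

1. Correct animal effects across all structures together. Normalizing each structure separately erases the contrasts you need.
2. Put centered expression in X and standardized (|x|, y, z) in Y. The absolute value pools hemispheres.
3. Choose the number of PLS components by repeated tenfold cross-validation of coordinate prediction on 70% of punches. Test on the remainder, and also hold out whole animals.
4. Refit on every punch and calculate T = XR, where R is the fitted rotation matrix. Look for rostral-caudal, dorsal-ventral and medial-lateral patterns, without forcing a third.
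5. Now select cortical scores. Interpolate them onto the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and myelin within identical parcels.
6. Fit myelin = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error, with one term per retained component. Use spin tests and a coordinates-only baseline, because smooth maps can agree through position alone.
7. Repeat with cortex-only PLS and bootstrap the R² difference.
8. If independent macaque data are available, refit on shared genes, apply the model and correlate regional scores.

Take step 7 seriously. Support for the whole-brain advantage comes from one human atlas and may partly reflect sample count. Refitting on 800 punches drawn from all structures will help you separate coverage from numbers.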